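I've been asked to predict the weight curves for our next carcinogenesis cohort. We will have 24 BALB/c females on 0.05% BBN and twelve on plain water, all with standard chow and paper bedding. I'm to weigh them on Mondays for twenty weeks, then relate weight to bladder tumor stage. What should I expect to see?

I would be explaining a whole-body measurement by the state of one organ. That only works if the important disease is there, and a chemical's preferred organ can differ between strains and sexes. When it does, animals sicken while the sampled tissue offers no explanation.

So I need what is actually known about BALB/c females, since I can't deduce it from BBN's name as a bladder carcinogen. They lose considerable weight while drinking normally, yet fewer than one in five has bladder cancer. My curves should fall, with little relation to stage, and I could wrongly conclude that the wasting has nothing to do with tumors. Deaths before week 20 could also flatter the mean by removing the lightest mice.

The likeliest culprit is invasive carcinoma of the renal pelvis or ureter. For reasons still unknown, nearly nine in ten evaluable females have upper tract cancer by weeks 17–20. The evidence is narrow and diet can move the site, so I'll ask for a pilot on our recorded chow.

I'll plot mice individually, log water intake, hunching and bloody urine from the first month, and propose stopping near week 17. Every animal, including any found dead, will have both kidneys, both full ureters and the bladder sectioned, so I can compare weight with each site separately.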